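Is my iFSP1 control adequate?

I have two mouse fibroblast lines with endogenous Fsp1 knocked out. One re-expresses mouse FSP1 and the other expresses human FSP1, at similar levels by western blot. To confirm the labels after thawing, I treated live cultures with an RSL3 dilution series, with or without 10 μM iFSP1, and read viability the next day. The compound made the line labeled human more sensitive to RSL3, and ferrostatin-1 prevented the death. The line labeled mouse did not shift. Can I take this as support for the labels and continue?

Yes, that is the expected pattern, and you can read it in the ordinary way.

Expecting mouse FSP1 to resist iFSP1 causes trouble when the test uses purified enzyme. In an NADH/resazurin reaction, the mouse protein has an IC50 of around 13 μM, compared with around 0.33 μM for human. A dose of 30 μM then inhibits both substantially, so people checking protein lots need reference curves and a dose near 2 μM to tell them apart.

You measured survival of intact cells, which is the setting where iFSP1 is human-specific. At 10 μM it is expected to sensitize cells protected by human FSP1 and leave those protected by the mouse protein unaffected. The biochemical IC50 gives you no reason to lower your dose or to expect a partial shift in the mouse line.

Your ferrostatin-1 rescue supports ferroptosis as the cause of death, and the blot shows that the unresponsive line does express the protein. Record the result as consistent with the labels, keep your usual vehicle controls, and carry on.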